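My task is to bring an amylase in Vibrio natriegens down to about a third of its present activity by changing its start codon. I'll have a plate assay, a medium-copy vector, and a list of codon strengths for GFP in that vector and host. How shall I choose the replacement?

The only numbers available describe something other than my target. Such numbers bring their source's peculiarities along. Adult rat landmarks put the polarity reversal of slow brain waves too shallow in pups, whose synaptic currents differ.

GFP would be my adult. Its "one third" might leave my amylase too high or too low, while I overlook a better codon.

In E. coli, changing the gene can alter start-codon strengths severalfold and scramble their ranking, probably through mRNA folding and nearby starts. Here I only suspect it, but I can select directly. I'll check for early in-frame starts, put NNN at the amylase's start, and assay about 100 colonies beside the parent. Sequencing a spread should reveal whether GFP's order holds. Those nearest a third I'll rebuild and retest.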